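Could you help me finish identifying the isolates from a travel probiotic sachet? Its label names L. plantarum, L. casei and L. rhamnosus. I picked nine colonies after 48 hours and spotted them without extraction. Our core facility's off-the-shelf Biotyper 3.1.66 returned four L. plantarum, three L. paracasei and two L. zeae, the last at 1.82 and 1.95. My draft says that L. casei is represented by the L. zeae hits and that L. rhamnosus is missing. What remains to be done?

Your draft may declare absent a species you have already isolated twice. With unextracted probiotic colonies and that library, L. zeae scores of 1.7–2.0 chiefly suggest L. rhamnosus. The software holds many spectra for it and still sometimes prefers a relative.

Your priority is L. rhamnosus PCR on those two isolates. Choose primers that discriminate against L. zeae and L. casei. Set up an L. rhamnosus positive control, plus negatives of L. zeae, L. casei and L. paracasei. Meanwhile, try fresh spots with 70% formic acid.

Follow any positive with an independent assay, since my prediction draws on just one laboratory's observations. For negatives, establish that the DNA amplifies, test for L. casei and L. paracasei, and sequence housekeeping genes if doubt remains.

Then revisit the label. Its L. rhamnosus supports this reading, and its L. casei may well be your L. paracasei, which is often sold under that name.

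Finally, nine picks can overlook an ingredient. For anything still missing, run PCR on pooled plate growth and the sachet contents. A signal only from the sachet suggests scarce or nonculturable cells.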